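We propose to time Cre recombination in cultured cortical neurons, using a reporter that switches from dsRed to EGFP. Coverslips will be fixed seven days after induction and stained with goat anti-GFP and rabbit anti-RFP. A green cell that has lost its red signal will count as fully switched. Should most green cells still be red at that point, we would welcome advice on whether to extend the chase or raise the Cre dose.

The endpoint is the disappearance of one protein, judged by antibody, from cells that are filling with another. Whenever a probe responds to the replacement as well as the original, its signal can outlast the thing it is meant to report.

In this design, accumulating EGFP could sustain the red stain after dsRed has gone. Switching would seem slow or incomplete, and neither more time nor more Cre would cure it. Lingering dsRed and unrecombined reporter copies are real possibilities too, so the explanations need separating.

Certain rabbit anti-RFP antibodies recognize EGFP, making cells with EGFP alone appear double-positive while those with dsRed alone look properly red. Many are specific, but red in nearly every green cell would not yet show that both proteins are present. I would next stain neurons transfected with a plain EGFP plasmid, using the full antibody mixture. If they turn red, and the red disappears when anti-RFP is omitted, change that antibody. Confirm that its replacement leaves these neurons negative and detects dsRed-only cells, then repeat day seven before altering the chase or dose.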